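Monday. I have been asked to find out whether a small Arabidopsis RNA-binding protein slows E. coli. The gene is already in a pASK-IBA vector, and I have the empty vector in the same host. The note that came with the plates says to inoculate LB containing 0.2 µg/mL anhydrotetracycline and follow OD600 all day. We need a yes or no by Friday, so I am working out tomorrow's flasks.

I should change that timing. Inducer present from inoculation can slow empty-vector cells while sparing plasmid-free ones, and a sluggish reference could conceal my protein's effect. I will grow three independent cultures per plasmid to OD600 0.5, then split each between inducer and solvent. Two hours later, I will calculate doublings as log2(final OD / OD at induction) and subtract uninduced from induced. A more negative difference than the empty vector's indicates inhibition. Support for 0.5 is limited, so I must first see my two empty-vector curves overlap.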